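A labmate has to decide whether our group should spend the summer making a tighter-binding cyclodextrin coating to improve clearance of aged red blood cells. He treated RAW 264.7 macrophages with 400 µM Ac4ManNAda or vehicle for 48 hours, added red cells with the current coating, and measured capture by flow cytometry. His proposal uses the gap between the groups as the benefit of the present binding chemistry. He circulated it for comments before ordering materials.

The decision depends on how much of that gap requires cyclodextrin, which this design cannot reveal. Adamantane labeling itself activates these macrophages. CD11b climbs, and CD86 and F-actin approach the levels induced by lipopolysaccharide (LPS). Such cells may catch more targets whatever the coating. He should take these steps, of which the first three matter most.

1. Split one labeled batch among uncoated red cells, coated red cells, and coated red cells preblocked with amantadine. Recognition equals coated capture minus uncoated capture. Blocking should remove much of it, though reversible binding may leave some.

2. Give uncoated red cells to vehicle-treated macrophages too. Activation equals labeled minus vehicle capture of these targets. Check whether amantadine pretreatment of macrophages also increases capture with dose.

3. Without cyclodextrin, compare vehicle, Ac4ManNAda, amantadine and adamantanecarboxylic acid (up to 800 µM), 2 mM ManNAc and 400 µM Ac4ManNAc. Benchmark against 24 hours of 100 ng/mL LPS. Express CD11b, CD86 and CD206 as treated over vehicle fluorescence. Partial mimicry by the soluble tags, with none from the sugars, points to adamantane.

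4. Measure phalloidin by flow cytometry, since F-actin can rise without lasting pseudopodia, and run a Griess assay. Expect activation without nitric oxide, so avoid simply calling the cells M1. Washout is no quick remedy, because CD86 and CD206 changes last at least two days.

5. Check labeling and growth together, and use equal cell numbers. Slower proliferation can cut the MTT signal by about a third, so use a death stain before inferring toxicity.

6. Test the stock for endotoxin. The evidence comes from one line and has not excluded contamination or acetylation effects.

If recognition dominates, the proposal has a sound basis. If activation dominates, he should rebuild his forecast from the smaller recognition term before committing the summer.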